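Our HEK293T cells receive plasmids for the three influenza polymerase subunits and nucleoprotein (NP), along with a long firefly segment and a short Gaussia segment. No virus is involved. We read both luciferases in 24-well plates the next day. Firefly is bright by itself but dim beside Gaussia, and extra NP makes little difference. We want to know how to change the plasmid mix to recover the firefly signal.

The usual approach, adding polymerase and following the normalised ratio, can mistake lost output for recovery. Let F and G be firefly and Gaussia readings. Since R = (F together / G together) / (F alone / G alone), a fall in F alone can raise R without adding any light. Extra polymerase without NP can lower both signals, especially firefly, possibly because NP becomes scarce. Raise polymerase and NP proportionally instead. This expectation comes from one system, so compare with baseline, and claim rescue only if raw F together rises.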